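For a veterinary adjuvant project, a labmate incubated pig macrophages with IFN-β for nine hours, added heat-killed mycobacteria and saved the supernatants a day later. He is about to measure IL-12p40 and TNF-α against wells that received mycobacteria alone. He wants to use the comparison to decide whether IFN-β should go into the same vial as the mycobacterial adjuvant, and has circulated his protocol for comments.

His assay gives interferon first, but the product would deliver both ingredients together. That difference can flip the answer. In mouse macrophages with live M. tuberculosis, an 8–12 h lead boosts these cytokines despite increased IL-10, while simultaneous delivery reduces them. Evidence is sparse, and pig cells need their own test. He should compare leads of 0, 2, 4, 9 and 12 h, with uniform washing and shared stimulation and harvest times, dividing each reading by its mycobacteria-only control. After independent repeats, the 0 h ratio should guide the formulation.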